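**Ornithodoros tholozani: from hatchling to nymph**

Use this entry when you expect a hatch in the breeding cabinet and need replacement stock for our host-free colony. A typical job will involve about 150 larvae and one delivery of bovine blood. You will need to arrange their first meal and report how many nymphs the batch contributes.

These larvae can engorge while immersed in blood and then moult, whereas membranes serve them poorly in everyday practice. Immersion maintains stock from one source population across generations, though its superiority is unproven.

1. Keep larvae in darkness at 25°C and 80% relative humidity until days 14–32, because younger ones would need checking first.
2. Choose heparinized bovine blood up to a week old, PCR-negative for Borrelia to avoid introducing infection.
3. Immerse five larvae in 100 µL per 1.5 mL conical tube, overnight in a 35°C bath. Write down the hours so that batches can be compared.
4. Remove the blood, wash three times with phosphate-buffered saline and dry on tissue to clear residue.
5. Return engorged larvae to the cabinet singly. For airflow, make two lid holes and line them with breathable tape. Retry unfed larvae next week.
6. Report engorgement, deaths and moults per larva exposed. Deaths should average below one in ten, but only moults measure yield.

Once they moult, transfer them to the Parafilm feeding routine.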